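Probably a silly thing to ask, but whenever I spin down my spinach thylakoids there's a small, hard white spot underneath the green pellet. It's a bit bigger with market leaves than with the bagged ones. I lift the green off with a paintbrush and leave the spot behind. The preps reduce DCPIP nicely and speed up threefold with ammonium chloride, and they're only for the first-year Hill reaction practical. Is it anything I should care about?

No, that's almost certainly starch. The dense grains escape from broken chloroplasts and pellet first, and bagged leaves have usually used up more of theirs in dark storage. Leaving the spot behind with a paintbrush is exactly right, and threefold stimulation by ammonium chloride shows that your thylakoids are well coupled, so carry on as you are.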